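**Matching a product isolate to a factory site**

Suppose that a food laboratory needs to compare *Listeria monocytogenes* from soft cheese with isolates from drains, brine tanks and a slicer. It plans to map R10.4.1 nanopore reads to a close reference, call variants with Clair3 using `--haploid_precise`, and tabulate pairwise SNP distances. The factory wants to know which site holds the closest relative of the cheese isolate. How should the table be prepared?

The usual approach is to merge the variant files and fill every blank with the reference base, but a blank can also be a discarded SNP. In R10.4.1 reads from *Klebsiella pneumoniae* ST323, Clair3 marks some well-supported SNPs as heterozygous, and `--haploid_precise` silently deletes them. The same loss in *Listeria* is unproven, but it could make a drain look like a closer match than it is. Use the following as a starting point.

**Set up.** Map reads at roughly 100×, retaining repeats with unique long-read alignments. Begin with `--haploid_precise --no_phasing_for_fa`. Ease the short-read thresholds of quality 30 and allele frequency 0.9 for each caller, trying about 0.66 for frequency.

**Diagnose.** This is the essential step. Put a few alignments through PACU or BCFtools, and through Clair3 both with and without `--haploid_precise`. Extract positions that pass in the other caller but are heterozygous in Clair3. Examine coverage, mapping quality, and forward and reverse base counts. A convincing variant that disappears when the option is on shows that your data are affected.

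**Repair.** The first remedy to try is to combine both callers' candidate positions across all isolates, then recount each isolate's bases at those positions. Clair3's list alone omits any SNP lost from all its carriers. Reinstate variants that dominate both strands with ordinary coverage and unique mapping. Mask doubtful bases as N, or resolve them by Sanger or Illumina sequencing. Avoid accepting heterozygous calls wholesale, which is likely to do more harm than good.

**Verify.** Agreement between two callers does not prove that mapping suits a species. In *Francisella*, Clair3 and PACU can each make around a hundred false calls per strain and split clusters that assemblies preserve. Assemblies can mislead too, since SKA2 can add hundreds of false sites. Test both routes against Illumina data from your *Listeria*, and name a factory site only after checking any marginal match in polished assemblies.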